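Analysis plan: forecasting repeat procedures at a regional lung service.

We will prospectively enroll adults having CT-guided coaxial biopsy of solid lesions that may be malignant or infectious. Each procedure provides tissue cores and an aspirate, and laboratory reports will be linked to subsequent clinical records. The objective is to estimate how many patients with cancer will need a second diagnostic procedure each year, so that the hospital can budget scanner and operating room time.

The forecast depends on how many cancers the first biopsy misses, which depends on specimen handling. Culturing the entire aspirate would forfeit tumor cells that the cores failed to capture and generate avoidable repeats.

Operators will therefore aspirate through the introducer after coring, reserve unfixed portions for culture and tuberculosis PCR, and submit the balance in formalin for a cell block, regardless of core appearance. Blocks are less sensitive than cores but detect partly different cancers. The two will be reported separately, with malignancy in either defining a positive biopsy.

Final diagnoses will come from surgery, further biopsy, microbiology, or about two years of follow-up. Positive cultures will not close suspicious cases. Inadequate specimens from cancers will count as misses.

Annual demand will equal annual cancers biopsied multiplied by the fraction missed by both specimens. Repeats avoided will equal that same caseload multiplied by the fraction detected only by cell block.

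We provisionally expect about half the demand that cores alone would produce. Because that expectation rests on narrow evidence, the budget will use our measured fractions.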